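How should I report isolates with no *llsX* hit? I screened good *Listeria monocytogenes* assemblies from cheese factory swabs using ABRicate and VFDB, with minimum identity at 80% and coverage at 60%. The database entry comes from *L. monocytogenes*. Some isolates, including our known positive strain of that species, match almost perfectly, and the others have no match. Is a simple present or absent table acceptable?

Yes, go ahead. Absence becomes doubtful when a gene is represented by another species' version, which may be too different to match. That is the suspected reason these settings can overlook *ail* in all *Yersinia enterocolitica* carriers despite finding other genes and *Y. pseudotuberculosis ail*. There you would need a same-species control and confirmation by annotation. Your reference already comes from the species you sequenced, and your known carrier is detected. Score the isolates without hits as negative for *llsX*, and state your cutoffs, VFDB version and control beneath the table.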